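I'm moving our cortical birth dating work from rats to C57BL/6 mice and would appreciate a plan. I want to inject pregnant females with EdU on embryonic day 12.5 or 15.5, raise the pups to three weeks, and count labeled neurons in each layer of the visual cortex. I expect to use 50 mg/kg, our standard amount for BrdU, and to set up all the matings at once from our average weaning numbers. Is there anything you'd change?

Run a small pilot before setting up all those matings. In Sprague Dawley rats, EdU above 25 mg/kg results in smaller litters at birth, and toxicity is the likely explanation. That is good reason not to assume that a BrdU dose will leave your weaning numbers intact.

In those rats, one 25 mg/kg injection between E12.5 and E17.5 largely preserves litters and labels neurons by their day of birth. Whether mice tolerate it equally well remains open, as does its effect on survival after birth. Your experiment depends on both.

1. Give two or three females a single 25 mg/kg injection, covering both of your days.
2. Count live pups at birth and compare with untreated records for your own strain.
3. Stain one newborn per litter. Raise the rest to three weeks, recording losses separately from the pups you removed, and check labeling again at that age.
4. Prepare click buffer just before use. Combine, in order, 0.1 M PBS, 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM Cy3 azide. Mix after every addition, and make sure it is transparent after the ascorbate.
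5. Incubate permeabilized 50 µm floating sections for 30 minutes at room temperature, away from light. Nuclei should be easy to count, with the E15.5 cohort ending up above the E12.5 cohort.
6. If signal is weak even in layers born on the injection day, improve detection before increasing EdU.
7. If signal is strong but litters are small, test 10 mg/kg alongside vehicle-injected females, which helps separate dose from handling. Detection that low has only informal support, and a gain in pups is unproven, so measure both.

If births, survival and labeling are all satisfactory, adopt 25 mg/kg and calculate the remaining matings from the pilot's yield.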